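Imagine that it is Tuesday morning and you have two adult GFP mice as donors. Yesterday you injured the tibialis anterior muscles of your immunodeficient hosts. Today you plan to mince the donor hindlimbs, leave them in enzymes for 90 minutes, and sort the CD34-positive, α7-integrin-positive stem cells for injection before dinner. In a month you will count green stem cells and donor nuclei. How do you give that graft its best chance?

Most of you will say that avoiding culture and keeping the sorted cells cold is enough. But think about the water bath. To a stem cell, having its muscle digested is an injury. Within 40 minutes, p38 and JNK are active and are driving it to leave its resting state or die. An ice bucket afterwards cannot turn that back.

So you make two changes. First, you inhibit both kinases, using 10 micromolar SB202190 and 2.5 micromolar SP600125. The dissection dish and washes get a tenth of that dose, and every other solution through to collection gets the whole dose. Second, you digest for just 40 minutes. At minute 20, rescue the cells already released into ice-cold buffer with inhibitors, and let the remaining fragments finish in fresh digestion solution.

To check your work, plate a few beside a DMSO control. Expect around twice as many to have divided after two days. Fos will still rise, so don't call these cells truly quiescent. Grafts should improve too, although that evidence is slim and worth testing with the same control.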